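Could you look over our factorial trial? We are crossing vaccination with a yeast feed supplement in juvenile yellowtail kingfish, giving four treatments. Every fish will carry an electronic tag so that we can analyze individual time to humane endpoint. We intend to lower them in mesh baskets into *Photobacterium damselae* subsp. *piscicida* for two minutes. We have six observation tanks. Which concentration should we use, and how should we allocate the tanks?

Make a single 1–2 mm tail cut on each anesthetized fish before it enters the basket, and choose your concentration using fish treated that way. Have the wounding approved and blind the operator. Sound skin and mucus apparently admit few of these bacteria, so a short exposure produces scattered cases even at 10⁷ CFU/mL. Precise timing cannot compensate for having too few events. With a cut, losses should climb with dose.

Let tag wounds heal for two to three weeks. About three weeks before challenge, try 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL on unvaccinated, unsupplemented fish, with about 20 cut fish per level split between two tanks. The approach has had little testing, so run uncut fish alongside. Take the level giving 60–80% mortality.

After challenge, put equal numbers of all four treatments in each tank. Infection seldom passes to uninjured companions, and mixing separates treatment effects from tank effects. Keep cut fish dipped in sterile seawater both among them and on separate water to detect transmission through wounds. Bear in mind that any benefit the supplement has on the skin barrier may go unseen.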